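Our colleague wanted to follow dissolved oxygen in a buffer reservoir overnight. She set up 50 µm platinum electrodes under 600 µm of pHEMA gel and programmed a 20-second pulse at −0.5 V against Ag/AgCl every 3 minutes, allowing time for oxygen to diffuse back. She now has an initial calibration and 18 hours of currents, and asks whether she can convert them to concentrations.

That conversion would be unreliable. Under thick pHEMA, pulsing itself can increase the current magnitude, by roughly two-thirds a day at 2-minute intervals against a few percent hourly. Waiting for oxygen to return does not ensure stability. At about 0.1% per pulse, her 360 pulses could mimic an oxygen rise of a third.

She should repeat the run with the pulse count capped at her tolerable drift divided by 0.1%. Hourly readings would cost about 2%. That rate is tentative, so she should first check it in protein-free buffer at constant oxygen and temperature.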